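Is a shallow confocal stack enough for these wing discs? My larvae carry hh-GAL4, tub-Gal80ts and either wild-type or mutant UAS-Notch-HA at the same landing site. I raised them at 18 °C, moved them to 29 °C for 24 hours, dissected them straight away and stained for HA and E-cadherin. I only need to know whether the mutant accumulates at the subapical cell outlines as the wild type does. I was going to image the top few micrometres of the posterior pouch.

Most people would start with a short apical stack across the compartment, and that is the right choice here.

It would mislead you after a very brief release from Gal80ts. At about two hours, tagged Notch may be present only in scattered single cells, where it lies in endoplasmic reticulum puncta around the nucleus. Surface images can then look blank, and you need full-height stacks at high magnification to find the protein. That early stage is useful for following newly made Notch through individual cells.

Your larvae, however, spent 24 hours at 29 °C. That is ample time for broad posterior expression and for wild-type Notch to build up its subapical honeycomb.

Go ahead as planned. Use E-cadherin to find the junctional level, and include enough sections to follow the curve of the pouch. Keep acquisition settings identical between genotypes, and judge background from the anterior compartment. Then compare HA along the cell outlines in several discs of each. If the mutant lacks the honeycomb, look deeper to confirm that it is expressed.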